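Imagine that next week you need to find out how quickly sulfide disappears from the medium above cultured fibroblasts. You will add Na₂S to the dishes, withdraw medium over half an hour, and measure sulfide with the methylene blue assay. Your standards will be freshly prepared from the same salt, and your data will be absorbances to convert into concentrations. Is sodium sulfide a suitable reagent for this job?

Use the fresh sodium sulfide, and calibrate in the ordinary way.

Some of you will remember that these salts need care when the goal is to persulfidate proteins. Give HEK293 cells 200 micromolar for thirty minutes and hardly any sites measurably rise, whereas polysulfide sends nearly every quantified site up. In several other cell types, an hour to a day with the salts does raise total persulfidation. Results differ from lab to lab, and we don't know why. So for that purpose, you would check your own cells first, with vehicle and a polysulfide positive control.

Now look at what we are measuring. It is sulfide in the medium. Sulfide reacts with the assay reagents to form the blue dye, and no protein has to be modified for that to happen. Whether the fibroblasts gain persulfides has no bearing on whether the salt makes a good standard.

Here is what you do. Working in the fume hood, make your stock in deoxygenated water, allowing for the salt's water of hydration when you calculate its concentration. Keep it capped, because sulfide escapes as gas and oxidizes in air. Dilute it into the same medium you use for the cells, making a series that spans your expected concentrations, and include a blank.

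Trap each standard promptly with zinc acetate, and do the same with each sample as you collect it. Add the color reagents according to your protocol, give every tube the same development time, clear any precipitate, and read the absorbance.

Then subtract the blank and fit a line to the standards. Read your unknowns from that line, repeating any that fall outside its range with a diluted sample. Plot concentration against time, and you have your disappearance curve.

You need no persulfidation pilot for any of this. Make up the Na₂S standards and run the time course.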